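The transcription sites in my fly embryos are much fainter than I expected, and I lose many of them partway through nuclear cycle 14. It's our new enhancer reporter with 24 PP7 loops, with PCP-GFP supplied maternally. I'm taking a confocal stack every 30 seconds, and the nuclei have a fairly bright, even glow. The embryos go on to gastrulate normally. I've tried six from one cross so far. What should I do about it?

My best bet is too much free PCP-GFP. The bright, even nuclear glow is unbound protein, which buries modest spots, and bleaching during cycle 14 could then finish them off. I'd work through these in order:

1. Reduce the background. Use mothers with one copy of PCP-GFP or a weaker line, ideally without a nuclear localisation signal. Keep enough protein that the brightest spots don't plateau.
2. Test for bleaching. Image one embryo only from mid cycle 14, using the same settings. If its spots are much brighter than in a continuously imaged sibling, lower the power or take stacks every 60 seconds.
3. Check your depth. Nuclei elongate during cycle 14, so spots can leave the stack. If they vanish in the end slices, extend it to about 12 to 15 µm in 0.5 µm steps.
4. Consider the reporter itself. The enhancer may be weak or shut off naturally, and loops can be lost during cloning, so check the repeat length.

For the next session, cross the same mothers to a proven PP7 reporter. If that is faint too, fix the coat protein or imaging. If it is bright, run smFISH on yours to see whether transcription really declines. For a weak enhancer, placing the loops at the 5′ end of a longer transcription unit gives more signal per polymerase.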